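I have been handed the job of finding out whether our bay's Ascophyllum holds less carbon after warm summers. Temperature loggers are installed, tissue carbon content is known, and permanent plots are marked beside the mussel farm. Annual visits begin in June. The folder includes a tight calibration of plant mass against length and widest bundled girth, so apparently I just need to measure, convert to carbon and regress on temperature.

That farm makes settlement likely. Mussels caught among the shoots would widen my bundles, and I could end up relating temperature to mussel numbers while calling it carbon. Tearing through their threads would break my tagged plants. Neither effect has been quantified, so I will check both on spare plants.

From June I will record length (L) and girth 2–3 cm above the holdfast (c). I need a new calibration from outside the plots, ln(mass) = a + b ln(L × c). It will fit less tightly, but my years will be comparable.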